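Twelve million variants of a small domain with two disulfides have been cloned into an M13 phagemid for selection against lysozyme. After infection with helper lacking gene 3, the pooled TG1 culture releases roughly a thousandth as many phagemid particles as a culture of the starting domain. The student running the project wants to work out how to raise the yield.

Helper infection requires F pili. Those pili also admit released phagemids, so harmful variants could spread and suppress production. Removing pili closes that route but excludes helper phage too, so the helper must already be inside. It follows that you should purify the library plasmids and electroporate them into F-negative DH5alpha carrying helper DNA. Retention of equally abundant clones is 1 − exp(−transformants/clones), making 36 million transformants sufficient for about 95%. Reserve TG1 for cloning, titering and recovery. Reinfection remains a hypothesis, so confirm the benefit by titering both preparations.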